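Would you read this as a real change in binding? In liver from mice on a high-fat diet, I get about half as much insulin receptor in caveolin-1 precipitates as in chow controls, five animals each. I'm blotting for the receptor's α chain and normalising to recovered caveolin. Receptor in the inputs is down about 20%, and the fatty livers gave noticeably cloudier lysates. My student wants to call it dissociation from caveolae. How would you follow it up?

Not yet. Allowing for lower input leaves roughly a 40% drop, and excess lipid could explain that by soaking up detergent and changing extraction.

1. Repeat with matched detergent-to-protein ratios, including 60 mM octylglucoside, and spin away the fat. Blot pellet, fat and unbound fractions for caveolin and the receptor's membrane-spanning β chain.
2. Add the fat layer from fatty liver to chow homogenate before extraction. If co-precipitation falls, suspect an artefact.
3. Check raw caveolin recovery, since extra caveolin from lipid droplets or endothelium would lower your ratio without any dissociation.
4. Reprobe the precipitates for β's cytoplasmic tail. Your α antibody might underdetect a differently glycosylated bound pool despite good input bands. Real loss should show with both.
5. If the difference survives, test location using detergent-free gradients and proximity ligation on sections.

For now, your student can say "reduced co-precipitation with caveolin-1", because an IP can't establish residence in caveolae.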